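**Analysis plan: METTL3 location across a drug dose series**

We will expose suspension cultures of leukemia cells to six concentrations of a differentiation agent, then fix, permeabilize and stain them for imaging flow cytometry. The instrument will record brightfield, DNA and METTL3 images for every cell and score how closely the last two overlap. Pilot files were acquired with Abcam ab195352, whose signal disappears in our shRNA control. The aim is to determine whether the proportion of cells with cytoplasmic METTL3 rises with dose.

An overlap score describes only the protein that the antibody labels, and in fixed cells ab195352 labels nuclear METTL3 while leaving the cytoplasmic pool mostly dark. Responding cells could therefore score as nuclear at every dose. Our shRNA control establishes specificity but cannot expose this omission, and no gate or mask can repair it.

**Staining.** We will exclude the pilot files from the endpoint and acquire new samples with Proteintech 15073-1-AP, titrated against depleted cells in both compartments.

**Acceptance criteria.** Because the antibody difference has been documented by only one laboratory, we will verify detection under our suspension protocol. WTAP depletion will serve as the candidate positive control. Cytoplasmic staining must rise along with cytoplasmic METTL3 on fraction blots checked for purity. In depleted cells expressing tagged METTL3, the tag and METTL3 channels must shift together.

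**Endpoint.** We will then set the overlap gate using these controls and report the proportion of cells within it at each dose. Background-subtracted nuclear and cytoplasmic means, and their ratio, will accompany it. Parallel fractionation must agree in direction.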